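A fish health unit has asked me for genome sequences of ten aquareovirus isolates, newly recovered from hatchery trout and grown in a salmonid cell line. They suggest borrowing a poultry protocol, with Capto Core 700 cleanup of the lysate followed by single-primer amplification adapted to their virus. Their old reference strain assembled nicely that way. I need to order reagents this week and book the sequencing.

Their only success is with a culture-adapted strain, which can conceal heavy host carryover. With avian field isolates, this workflow typically yields just 1–5% viral reads, probably because large host RNA escapes the resin. Depleting rRNA usually brings that above half. I will order DNA probes matching salmonid 18S, 28S and mitochondrial RNAs. Before reverse transcription I will hybridize them, digest with RNase H and then DNase I, and bead-purify. Those percentages are not established for fish cells, so I will map a pilot of the new isolates to host and virus before booking.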